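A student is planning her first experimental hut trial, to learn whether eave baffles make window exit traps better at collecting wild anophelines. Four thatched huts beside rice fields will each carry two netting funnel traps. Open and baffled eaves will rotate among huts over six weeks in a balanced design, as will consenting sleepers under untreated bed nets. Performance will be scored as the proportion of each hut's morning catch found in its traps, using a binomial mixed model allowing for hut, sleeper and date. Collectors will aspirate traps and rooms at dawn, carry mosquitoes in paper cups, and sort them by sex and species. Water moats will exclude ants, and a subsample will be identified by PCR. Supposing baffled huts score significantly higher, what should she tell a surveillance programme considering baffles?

A higher score would mean that a larger share of the mosquitoes recovered at dawn were in the window traps. Differences in hut position, sleeper attractiveness or nightly abundance are unlikely to explain this, given the balanced rotation and the model. Moats limit losses to ants, untreated nets avoid insecticide-driven exit, and PCR provides a reasonable check on identification.

The difficulty is that baffles can change the morning catch itself. They are meant to let mosquitoes enter through the eaves while hindering their escape by the same route. If they redirect departing mosquitoes into the windows, both the trapped proportion and the trapped number rise, which is a real benefit. However, narrowing the opening may also reduce entry, either physically or by altering the flow of host odour, though trials disagree on whether entry falls. Rotation cannot remove that effect because it travels with the treatment.

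As a purely illustrative example, an open hut might yield 100 anophelines, with 40 in its traps, while a baffled hut yields 40, with 28 in its traps. The score rises from 40 to 70 per cent, although the traps collect 30 per cent fewer mosquitoes. Every planned check could look satisfactory and the difference could be highly significant, yet a programme relying on those traps would obtain fewer specimens. Well-shaped baffles may impede entry very little, but nothing stated establishes that for these huts. Mosquitoes escaping through open eaves also go uncounted, so the score is not the fraction of all entrants captured.

She should tell the programme that baffles increase the share of the recovered catch found in traps, with a real risk that this overstates their value for surveillance. One addition is needed before recommending them: compare the number of female anophelines trapped per hut-night, using the counts already collected and the same adjustments. Adoption is supported if that number also rises. The proportion alone is almost certainly insufficient, although baffles may well prove useful.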